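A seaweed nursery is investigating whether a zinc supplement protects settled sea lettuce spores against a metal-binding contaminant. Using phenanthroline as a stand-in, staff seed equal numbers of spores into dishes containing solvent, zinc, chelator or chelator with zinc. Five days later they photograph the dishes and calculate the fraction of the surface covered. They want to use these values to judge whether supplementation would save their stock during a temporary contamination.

Suppose that N spores, each of area a, occupy a surface of area S. A fraction v remains viable, and each survivor adds area g. Before crowding, and assuming that dead spores remain in place, coverage is A = N(a + vg)/S.

Label the chelator-plus-zinc dishes 1 and the chelator-only dishes 0. Their difference is P = N(v₁g₁ − v₀g₀)/S.

If the chelator halts growth in both, then g₁ = g₀ = 0. Thus P is zero however much zinc improves survival, and extra replicates cannot help. Survival becomes visible only when g is positive.

The procedure follows directly. Record P when exposure ends, give every dish clean culture seawater without either additive, and record P again roughly four days later. Wash identically and check spore retention so that N stays comparable. Exclude precipitate, which adds area without growth.

If P turns positive only afterward, zinc preserved recovery, through more survivors, more vigorous survivors or both. Doses that spare or kill everything can erase the difference, so seek an intermediate one. The algebra shows that hidden protection is possible, but only repeats with independent spore releases can establish it in sea lettuce.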